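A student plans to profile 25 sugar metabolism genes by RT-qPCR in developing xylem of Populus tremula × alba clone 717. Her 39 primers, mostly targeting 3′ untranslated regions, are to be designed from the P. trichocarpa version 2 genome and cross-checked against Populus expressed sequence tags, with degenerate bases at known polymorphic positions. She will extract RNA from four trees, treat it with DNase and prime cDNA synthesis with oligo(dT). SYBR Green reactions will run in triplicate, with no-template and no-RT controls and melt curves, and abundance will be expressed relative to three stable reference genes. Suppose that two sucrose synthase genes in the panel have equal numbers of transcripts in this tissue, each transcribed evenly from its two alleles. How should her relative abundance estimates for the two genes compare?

We start with equal transcript numbers, each split between a tremula and an alba allele. Extraction should treat them alike, and oligo(dT) priming should copy their nearby 3′ regions reasonably well.

Next the primers must bind, and here we can leave templates behind. Neither parent is P. trichocarpa, and untranslated regions diverge readily. At a rough 3% divergence, 40 bases of primer sequence have about a 70% chance of containing a mismatch to a given allele. The EST check helps, but degenerate bases cover only variants already sampled. Many internal mismatches cost little, whereas one near a primer's 3′ end can cost several cycles. Losing one allele halves the estimate, and delaying both by three cycles lowers it eightfold.

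Finally, we convert fluorescence to abundance. The surviving product can give a clean melt curve and clean negative controls, while the reference genes cancel from the ratio and leave any primer bias intact.

So we cannot expect equal estimates. They could readily differ twofold or more, with the worse-matched gene reading lower, and we need sequence to say which. She should redesign against both 717 haplotypes and calibrate each assay with known copy numbers, since cDNA dilution slopes alone can miss allele dropout.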